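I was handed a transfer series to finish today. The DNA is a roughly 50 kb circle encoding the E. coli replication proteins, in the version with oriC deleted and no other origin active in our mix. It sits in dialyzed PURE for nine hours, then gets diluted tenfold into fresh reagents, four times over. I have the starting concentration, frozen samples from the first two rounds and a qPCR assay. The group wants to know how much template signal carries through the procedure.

My first thought is whether I need to protect the later rounds from smaller circles. That matters when a large circle is replicating from oriC. Breakage and rejoining can probably leave a short molecule that retains the origin and outruns the rest on their proteins. For a few rounds of that, I would put 8% (w/v) dextran 200,000 in the reaction and the surrounding buffer before bothering with droplets.

But this construct has no working origin, so no piece of it inherits one. There is no origin-driven competition to prevent, and I can finish with the existing recipe.

I will run all the samples on one qPCR plate with a standard curve and a no-template control, diluting them enough to avoid inhibition. After n transfers, I expect the initial concentration divided by 10^n. Plotting log10(concentration) against transfer number should give a slope near minus one.

For each sample, I will report measured over expected concentration, and flag anything below the quantification limit. If recovery is low, I will check pipetting, adsorption and degradation as usual.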